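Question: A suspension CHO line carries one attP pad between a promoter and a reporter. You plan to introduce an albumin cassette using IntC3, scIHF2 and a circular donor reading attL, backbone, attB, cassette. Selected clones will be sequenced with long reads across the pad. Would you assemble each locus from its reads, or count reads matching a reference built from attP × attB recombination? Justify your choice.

Model answer: The reference presupposes which of two available sites an altered enzyme will use. Filtering data through such a presupposition hides any product that contradicts it. Here, reads from an insertion through attL would have backbone and cassette in the wrong order for the reference, so targeted clones could be rejected as scrambled.

There is specific reason to suspect this. In human cells, IntC3 preferentially joins genomic attP to attL rather than attB, and integrates the plasmid with its backbone. The evidence is sparse and the mechanism unknown, so hamster cells need their own test.

I would therefore assemble each locus. My leading map, with the donor opened at attL, would read promoter, attP, backbone, unused attB, cassette, attL, reporter, and contain no attR. I would compare every assembly with this map, with attB insertion and with backbone-free insertion, assigning the route from both junction sequences and the internal order.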